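A well seeded with one mammary cell can look empty after a week and still yield colonies when replated. Counting only visible organoids therefore misses progenitors whose clones are small, and makes a population of modest growers seem poor in progenitors.

In bacterial community sequencing, analysts may raise an abundance cutoff until a control mixture shows the right number of species. Every true member of that control is plentiful, so the same cutoff strips real, rare species from natural samples. Both rules depend on a property that only some true cases possess.

**Exercise**

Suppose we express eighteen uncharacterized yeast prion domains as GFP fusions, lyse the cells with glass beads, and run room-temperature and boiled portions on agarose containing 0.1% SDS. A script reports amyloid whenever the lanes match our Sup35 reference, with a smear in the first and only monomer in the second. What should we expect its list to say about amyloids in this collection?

**Solution**

The script holds varied candidates to the behaviour of a single reference. Sup35 corresponds to the control mixture, and a smear-free first lane to the apparently empty well. The list will inevitably say that every amyloid is heat-sensitive, and it may be too short.

Exceptions exist, at unknown frequency. Some amyloids remain partly polymeric after boiling, and some produce a smear only then, probably because heat splits assemblies too bulky to migrate. Simply softening a cutoff, as one would in sequencing, will not recover the latter if the script still demands an unheated smear.

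Rewrite it to accept a polymer smear in either lane. Treat both portions for about seven minutes in 1% SDS, confirm that the boiled reference collapses, and corroborate hits with thioflavin T in cells.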